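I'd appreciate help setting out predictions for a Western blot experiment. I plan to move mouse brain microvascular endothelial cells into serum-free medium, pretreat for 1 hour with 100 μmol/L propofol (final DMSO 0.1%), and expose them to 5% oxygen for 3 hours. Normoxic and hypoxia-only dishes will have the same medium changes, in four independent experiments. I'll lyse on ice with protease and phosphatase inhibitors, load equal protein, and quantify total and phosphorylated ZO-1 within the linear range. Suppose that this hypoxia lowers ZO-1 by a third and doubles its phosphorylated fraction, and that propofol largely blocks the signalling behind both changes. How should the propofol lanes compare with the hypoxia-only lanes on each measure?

Let's set normoxia to 1 for both measures. Hypoxia takes total ZO-1 to about 0.67 and its phosphorylated fraction to 2. Multiplying those, we get a raw phospho-ZO-1 band of only about 1.33, so we need to keep that band distinct from the fraction.

Could the solvent distort our comparison? DMSO can affect membranes and scavenge radicals, but to change the prediction it would have to shift ZO-1 about as much as hypoxia does. At 0.1% for four hours that is unlikely, since endothelial junctions generally tolerate this exposure well. Any scavenging would also tend to work in the same direction as propofol. Including 0.1% DMSO in the comparison dishes makes the attribution clean without changing what we expect.

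With the signalling largely blocked, we should see more total ZO-1 and a lower phosphorylated fraction in the propofol lanes than with hypoxia alone. Total ZO-1 should approach 1, up to roughly 1.5 times the hypoxia-only level, while the phospho-to-total ratio should fall from 2 towards 1, or nearly by half. The raw phospho band should be only modestly weaker, by up to roughly a quarter. Because the block is incomplete, both measures may stop a little short of normoxic values.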